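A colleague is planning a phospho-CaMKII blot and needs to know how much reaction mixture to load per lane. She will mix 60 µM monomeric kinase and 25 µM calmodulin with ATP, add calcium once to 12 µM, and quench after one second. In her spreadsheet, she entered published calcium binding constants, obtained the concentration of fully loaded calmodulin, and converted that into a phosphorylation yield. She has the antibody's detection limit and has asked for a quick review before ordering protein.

The order should wait, because the predicted yield could be roughly a hundredfold too high, and lanes loaded on that basis could be blank.

The spreadsheet assumes that calmodulin reaches equilibrium with calcium at once. However, its N-lobe binds and releases calcium quickly, its C-lobe fills slowly, and this mixture contains less than one ion per calmodulin. Both lobes are probably seldom full together. Allowing only the four-ion form, CaM4, to bind kinase causes a severalfold underestimate, but that is far too small to compensate.

She should recalculate as follows.

1. Treat the 12 µM calcium as a finite total, conserved across all species.
2. Write mass-action rate equations for nine calmodulin states, with zero, one or two ions per lobe, both free and kinase-bound. These first two steps make the largest difference.
3. Constrain each cycle so that Kd(calcium, free calmodulin)/Kd(calcium, bound calmodulin) equals Kd(kinase, before loading)/Kd(kinase, after loading). Fit dissociation time courses to split that ratio between on and off rates.
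4. Let calmodulin-bound subunits pair and phosphorylate at about 1 per second with CaM4, and 10 to 20 times slower with one loaded lobe.
5. Sample uncertain parameters and rank their partial rank correlations with the yield at one second. Include subunit pairing affinity and kinase affinity for calcium-free calmodulin.
6. Plot free calcium and every loading state. All CaM4 species together must stay at or below 3 µM, one quarter of total calcium.

The minimum volume per lane is then the detection limit in moles divided by the predicted molar concentration of phosphorylated kinase, taken from the low end of the sampled range. The expected error comes from well-mixed monomer models and has not been validated experimentally, so she should run a pilot dilution series before buying in bulk.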